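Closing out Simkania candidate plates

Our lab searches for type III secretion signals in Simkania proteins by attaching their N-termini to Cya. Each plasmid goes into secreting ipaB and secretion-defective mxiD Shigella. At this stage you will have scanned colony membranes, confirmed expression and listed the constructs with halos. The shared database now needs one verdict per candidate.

1. Regrow everything lacking an ipaB-only halo in broth, using both strains, because plates miss genuine signals.
2. Immunoblot exponential-phase pellets and 25-fold concentrated supernatants for Cya to reveal overlooked export.
3. Require pellet-confined cAMP receptor protein and IpaD release from ipaB, since lysis or inactive secretion invalidates the result.
4. Divide supernatant intensity by its fold excess of culture loaded, then express that as a share of corrected supernatant plus pellet. Traces of abundant fusions prove nothing.
5. Accept clear, ipaB-specific shares, judged against known positives and negatives, because no validated cutoff exists.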